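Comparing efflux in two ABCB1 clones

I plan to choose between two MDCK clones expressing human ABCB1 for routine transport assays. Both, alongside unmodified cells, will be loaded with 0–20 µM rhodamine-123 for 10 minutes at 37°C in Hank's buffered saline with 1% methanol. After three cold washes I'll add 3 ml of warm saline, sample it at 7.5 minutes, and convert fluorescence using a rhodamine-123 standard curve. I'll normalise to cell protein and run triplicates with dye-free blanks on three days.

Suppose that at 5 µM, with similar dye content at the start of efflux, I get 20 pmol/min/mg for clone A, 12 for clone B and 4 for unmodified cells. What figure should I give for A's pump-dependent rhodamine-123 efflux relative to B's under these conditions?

The unmodified cells estimate passive leak plus endogenous transport. With similar starting dye content, their rate can reasonably be subtracted, leaving 16 pmol/min/mg for A and 8 for B.

One concern is that esterases could convert rhodamine-123 to rhodamine-110, removing substrate and altering fluorescence. However, the dye spends only 17.5 minutes with warm cells, and this aromatic methyl ester is hindered and hydrolyses slowly. Distorting the comparison would require a substantial fraction to be converted, particularly if conversion differed between clones. Loss of a few percent, largely shared by cells of the same background, is more plausible.

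Another concern is depletion of the cellular pool. Over 7.5 minutes, A, B and unmodified cells release 150, 90 and 30 pmol/mg. Mitochondria concentrate this cation, so a starting content of several hundred pmol/mg is plausible, as a rough estimate. Assuming first-order loss, a pool of 500 pmol/mg would give a background-corrected initial-rate ratio of about 2.2, and a pool of 300 would give about 2.3. The distortion becomes large only if A nearly empties, which the measured starting content will reveal. Meanwhile, roughly 1 mg of cell protein would put only 10–50 nM dye into 3 ml, which is readily measurable and too dilute for appreciable reuptake or quenching.

The figure to give is (20 − 4)/(12 − 4) = 2.0. Clone A shows twice the pump-dependent rhodamine-123 efflux of B per milligram of protein, averaged over 7.5 minutes after loading at 5 µM.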